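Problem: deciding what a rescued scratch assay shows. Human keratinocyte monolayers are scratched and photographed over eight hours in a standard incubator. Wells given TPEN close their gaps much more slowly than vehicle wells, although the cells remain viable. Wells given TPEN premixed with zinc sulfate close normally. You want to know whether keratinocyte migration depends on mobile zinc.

This rescue cannot identify the metal. With oxygen present, TPEN pulls even tightly held Cu(I) from cells by trapping it as Cu(II), and premixed zinc prevents that capture too.

Repeat the scratches with vehicle, TPEN, the membrane-permeant Cu(I)-selective chelator PSP-2, and PSP-2 preloaded with equimolar Cu(I), all at doses checked for viability. If PSP-2 slows closure and its loaded form does not, copper is implicated. If only TPEN slows closure, and elemental analysis confirms that PSP-2 lowered copper, zinc becomes more plausible, although iron and manganese remain candidates.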